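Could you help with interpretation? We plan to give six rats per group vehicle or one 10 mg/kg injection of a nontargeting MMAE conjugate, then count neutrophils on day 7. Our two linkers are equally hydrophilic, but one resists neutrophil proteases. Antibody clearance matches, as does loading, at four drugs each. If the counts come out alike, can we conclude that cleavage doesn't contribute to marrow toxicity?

Many would ask whether one conjugate simply leaves the blood sooner, but your matched clearance covers that. My concern is a negative verdict reached on a schedule suited to rapid effects. Until it has had time to emerge, a gradual effect is indistinguishable from none. The zone around an antibiotic disk can be bare overnight, yet hold colonies of surviving bacteria at 40 hours. Day 7 is your overnight plate, and could wrongly exonerate cleavage.

Early marrow damage appears mainly to reflect hydrophobicity, which you have equalized. Protease-related damage seems to mount with repeated exposure, though the evidence is thin. So inject on days 1, 8, 15 and 22 before considering a higher dose. Compare neutrophils and reticulocytes before the last injection and on day 29, then grade sternal and femoral marrow. Draw your conclusion from those late measurements.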